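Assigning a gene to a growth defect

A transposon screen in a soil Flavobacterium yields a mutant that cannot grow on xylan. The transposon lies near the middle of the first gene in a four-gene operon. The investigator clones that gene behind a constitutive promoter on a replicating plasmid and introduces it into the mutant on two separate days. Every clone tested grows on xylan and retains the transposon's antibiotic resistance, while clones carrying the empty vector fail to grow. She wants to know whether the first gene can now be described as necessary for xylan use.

Three genes lie behind the transposon, and the plasmid carries sequence identical to the chromosome just ahead of them. The insertion may have silenced all three, an effect called polarity. Even a replicating plasmid can recombine with the chromosome, and one crossover beyond the insertion places its promoter and an intact first gene in front of the remaining operon. Those three genes could then account for none, some or all of the rescue.

Her controls would miss this. The empty vector lacks the shared sequence, a single crossover preserves the resistance marker, and downstream expression can return in every clone from independent transformations. Evidence for the mechanism is indirect and its general frequency is unknown, so the rescued clones themselves must be examined.

1. Sample the cultures used for the growth assay, including wild type, mutant, empty-vector control and rescued clones. Measure downstream expression by immunoblot or RT-qPCR, choosing targets absent from the plasmid. This measurement matters most.
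2. Amplify the locus with chromosomal primers outside the cloned region. A product of wild-type size suggests that a double crossover removed the transposon.
3. Test for integration by pairing a vector primer with a chromosomal primer, or by Southern blot. Recovering free plasmid is insufficient, since free and integrated copies can coexist.
4. Read the results together. Growth with the downstream genes still silent shows that the first gene suffices for rescue. Growth with their expression restored implicates only the operon. If the mutant expressed them normally all along, the concern largely disappears.
5. Resolve ambiguity by making an unmarked in-frame deletion and complementing it from a distant site with minimal shared sequence. Alternatively, give the transposon mutant only the downstream genes. Measure expression again.
6. Compare any other alleles. If an equally polar insertion spares the first gene's function and permits growth on xylan, downstream loss alone is unlikely to explain the defect.

An ambiguous rescue leaves the first gene a candidate, which these further tests may yet confirm.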